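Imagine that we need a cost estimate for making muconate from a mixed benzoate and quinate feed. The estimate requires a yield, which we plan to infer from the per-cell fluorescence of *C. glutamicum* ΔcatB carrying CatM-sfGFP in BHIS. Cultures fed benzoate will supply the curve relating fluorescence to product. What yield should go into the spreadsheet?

Let unfed cells read F_none. Benzoate adds a, quinate adds b, and combining them adds a further c. Then F_benzoate − F_none = a, while F_both − F_quinate = a + c. Dividing gives

E = (F_both − F_quinate)/(F_benzoate − F_none) = 1 + c/a.

The planned curve assumes that b and c vanish. Here b should, but c is positive even at 0.1 mM quinate, and only co-feeding exposes it. Measure all four conditions in replicate, and delete qsuB to remove c. Since extra light need not mean extra product, enter a yield measured by HPLC.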